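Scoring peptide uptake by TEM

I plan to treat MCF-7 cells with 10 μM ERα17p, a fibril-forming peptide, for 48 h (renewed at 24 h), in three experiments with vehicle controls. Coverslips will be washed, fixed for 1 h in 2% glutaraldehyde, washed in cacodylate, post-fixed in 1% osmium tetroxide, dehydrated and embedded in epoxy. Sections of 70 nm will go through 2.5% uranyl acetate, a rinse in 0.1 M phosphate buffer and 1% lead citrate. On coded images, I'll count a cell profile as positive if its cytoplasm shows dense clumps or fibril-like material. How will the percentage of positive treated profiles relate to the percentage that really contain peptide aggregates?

Let's follow the section through staining. It leaves 2.5% uranyl acetate carrying residual uranyl ions and goes straight into 0.1 M phosphate. Uranyl phosphate is extremely insoluble, so we should expect dense clumps and fine needles on the section, and phosphate carried forward can precipitate lead too. Those deposits look like exactly what we are scoring, and a single one over the cytoplasm makes a profile positive.

Can we subtract the vehicle background? We can't do so reliably, because precipitation varies between grids with carryover and draining, and treatment may change the cytoplasmic area available to catch deposits. If both groups approach 100%, there is also little difference left to recover. Coding the images doesn't help us tell the materials apart.

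We could also miss small real aggregates, but widespread precipitate is likely to outweigh that loss.

So we should expect the treated percentage to overestimate the true one, possibly greatly, with many vehicle profiles positive too. We should rinse in boiled, cooled distilled water after both stains and confirm that cell-free resin is clean. The blocks are unaffected, so fresh sections will do. Since lysosomes and native filaments can also meet our criterion, immunogold labelling would establish which remaining structures contain ERα17p.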